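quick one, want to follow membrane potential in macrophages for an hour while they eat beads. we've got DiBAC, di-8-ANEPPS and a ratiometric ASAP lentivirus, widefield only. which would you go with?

I'd go with the ratiometric ASAP, since the ratio helps cancel the shape changes during engulfment. DiBAC also stains internal membranes and can stick to beads, while di-8-ANEPPS gives small signals and will be internalized over an hour.

The main catch is that ASAP's GFP faces outward, so it ends up inside the phagosome, where acidification can mimic depolarization. Measure only plasma membrane, away from cups and ingested beads. If you read 480/400, trace the rim at 480 and use those pixels in both channels, checking the 400 image too, since internal sensor can be bright there yet invisible at 480.

- Transduce at least five days ahead. For THP-1 or RAW cells, make a stable pool. Primary human macrophages often need Vpx.
- Take both channels every 20 to 30 seconds at 37 °C, with five minutes of baseline, autofocus and minimal violet light. Add a brightfield frame to time each engulfment.
- Use unlabeled silica beads, about three to five per cell, and check them alone in both channels.
- Include a no-bead well for drift and untransduced cells with beads for autofluorescence.
- Finish with high potassium to confirm the sensor still responds.

For brief transients at bead contact, add short runs at a few frames per second. If transduction fails, around 200 nM DiBAC kept in the bath can give you a rough population trend.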